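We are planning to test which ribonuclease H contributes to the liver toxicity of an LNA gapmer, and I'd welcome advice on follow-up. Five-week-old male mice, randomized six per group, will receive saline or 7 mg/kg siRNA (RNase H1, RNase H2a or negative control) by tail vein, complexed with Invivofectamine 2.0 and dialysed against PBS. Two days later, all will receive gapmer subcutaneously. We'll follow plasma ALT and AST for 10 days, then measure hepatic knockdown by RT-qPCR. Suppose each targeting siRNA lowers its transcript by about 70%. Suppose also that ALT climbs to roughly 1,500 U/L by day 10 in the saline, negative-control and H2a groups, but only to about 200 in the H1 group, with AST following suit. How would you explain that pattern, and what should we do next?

I picture a hepatocyte taking up lipid and siRNA, then spending two days losing the targeted transcript and, more slowly, its protein. The gapmer arrives, accumulates and pairs with intended and partly matched RNAs. With less RNase H1, fewer of those RNAs get cut.

Could the earlier lipid exposure have changed how that cell takes up or tolerates gapmer? It would have to explain a roughly sevenfold ALT difference, yet the negative-control and H2a groups received the same carrier and match saline. I can dismiss that. An off-target effect peculiar to the H1 siRNA remains possible, but accidental protection this strong seems unlikely.

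Is the cell still depleted when it matters? Hepatocytes divide slowly enough for silencing to persist, and 70% knockdown twelve days after dosing suggests that it covered the exposure. However, the remaining H2 could be sufficient for activity, so I can't completely exclude a contribution from it.

I read this as toxicity that depends largely on RNase H1, with no evident requirement for H2. The likeliest mechanism is cleavage of unintended RNAs, including long pre-mRNAs, and residual H1 could explain the ALT of 200. Next I would confirm protection with a second H1 siRNA, checking H1 protein, histology and liver gapmer concentration. I would then test a matched oligonucleotide whose gap cannot support cleavage, and a different gapmer against the same target to assess on-target toxicity. Finally, I would sequence liver RNA one to three days after gapmer, before injury dominates, looking for partly complementary transcripts that H1 knockdown spares.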